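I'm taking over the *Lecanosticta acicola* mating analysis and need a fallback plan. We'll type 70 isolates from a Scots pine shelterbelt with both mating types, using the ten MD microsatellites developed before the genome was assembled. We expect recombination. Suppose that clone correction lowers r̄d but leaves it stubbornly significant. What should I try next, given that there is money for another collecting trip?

Clone correction deals with redundant rows, but nothing in this plan examines the columns, which were chosen without positional information. When a table records one thing twice in every row, deleting rows can't remove the agreement, and adding rows only makes it more convincing.

Markers covering the same DNA would behave just so, staying associated through any amount of sex. Another trip could strengthen a false case for clonality and use up the money as well.

And the MD markers aren't ten separate loci. The reference assembly shows MD1 enclosing MD11, and MD6 sharing 66 nucleotides with MD10. How much that raises our index is unknown, but correcting it is free, so it belongs in the first analysis.

I'll drop the less reliable member of each pair, reassign genotypes on the remaining eight, confirm that the accumulation curve flattens, and clone-correct again. I'll test with 999 permutations, then swap in the discarded members, which should give the same answer. Only if association persists with one marker per pair will I look for mixed lineages and test within them.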